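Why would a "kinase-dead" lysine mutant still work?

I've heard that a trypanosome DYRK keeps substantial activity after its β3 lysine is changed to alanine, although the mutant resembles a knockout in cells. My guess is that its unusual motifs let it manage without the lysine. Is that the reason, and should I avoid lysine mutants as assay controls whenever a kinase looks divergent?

The effect is real: that Trypanosoma brucei mutant shows about half of wild-type activity on a generic substrate, yet is dominant where several much weaker mutants are not. Your explanation is possible but has not been demonstrated. Extra enzyme or a co-purifying kinase might supply some signal, and odd motifs are not known to predict the problem.

For any kinase, compare mutant, wild type and mock purification in the linear range, with blot-matched enzyme and your working ATP concentration. Keep the mutant if only wild type clearly exceeds mock. Otherwise, retest it beside catalytic-aspartate and activation-loop mutants and choose by activity.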